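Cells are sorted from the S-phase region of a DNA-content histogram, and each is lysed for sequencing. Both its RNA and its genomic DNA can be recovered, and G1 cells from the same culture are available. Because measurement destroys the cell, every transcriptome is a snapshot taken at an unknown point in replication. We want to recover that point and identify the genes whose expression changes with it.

Consider first what an expression score measures. Seurat subtracts the mean expression of control genes from that of phase markers, and assigns G1 when both the S and G2/M differences are negative. Independent scores symmetric about zero would give 1/2 × 1/2 = 1/4 G1. However, controls are only coarsely matched, so nothing guarantees that centering. In S-phase mouse embryonic stem cells scored alone, G1 can be the majority label, with sparse S calls early and sparse G2/M calls late. The markers' human tumor origin is the suspected reason.

We therefore need a coordinate independent of RNA, and replication supplies one.

1. The coordinate must describe the same cell. Lyse it with carboxylic acid magnetic beads to retain chromatin, and use the supernatant for full-length RNA-seq.
2. A replicated region has twice as many copies, and hence roughly twice the reads. Amplify the DNA, obtain about four million reads, and count them in 40–80 kb bins, or wider ones if coverage is sparse.
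3. Counts also reflect amplification and mapping biases, which G1 cells share. Correct against those cells.
4. Each bin has two main states, and neighbors tend to agree. Call them with a two-state hidden Markov model.
5. Progress is then R = 100 × replicated bins / analyzed bins, omitting X, abnormal chromosomes and blacklisted regions. Barely replicated and almost fully replicated genomes both look flat, so retain R from 10 to 90.
6. Expression may vary nonlinearly, so fit log expression against R with a generalized additive model. Require a false discovery rate of 0.01–0.05 and TPM of at least 1 in at least 20% of cells.
7. Useful markers should recover R. Verify that their diffusion map follows it, and that Plk1 rises along the trajectory in independent data from that cell type.

Markers overlap little between systems, so repeat this derivation for each. Support comes from few lines, and covers only ordering within S-phase.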